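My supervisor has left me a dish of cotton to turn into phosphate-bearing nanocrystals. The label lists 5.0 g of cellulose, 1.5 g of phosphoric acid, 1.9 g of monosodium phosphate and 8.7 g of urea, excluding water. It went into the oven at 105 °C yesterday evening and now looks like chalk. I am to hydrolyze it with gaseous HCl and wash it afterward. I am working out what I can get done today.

The natural move is to take the dish out as soon as it is dry, but dryness only tells me that the water has gone. Probably over half the urea remains. If I admit HCl now, the cotton will blacken almost instantly without any heating, and no rinse will rescue it.

Today's work is therefore weighing. I started with 17.1 g of solids, so losing 8.7 g of urea should leave a little over 8.4 g, allowing for retained ammonia. I will keep the oven ventilated at 105 °C and plot the mass. The steady decline should last until roughly 36 hours, but labile products need until roughly 55, so I will allow three days and stop once the curve is almost flat. Slight surface browning is acceptable.

Then I will blend the solid, let it pick up about 6% moisture and expose a spatula tip of it. That check matters because the amount of residue that triggers blackening is unknown. Only if it passes will the rest get four hours at about 1.1 bar.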